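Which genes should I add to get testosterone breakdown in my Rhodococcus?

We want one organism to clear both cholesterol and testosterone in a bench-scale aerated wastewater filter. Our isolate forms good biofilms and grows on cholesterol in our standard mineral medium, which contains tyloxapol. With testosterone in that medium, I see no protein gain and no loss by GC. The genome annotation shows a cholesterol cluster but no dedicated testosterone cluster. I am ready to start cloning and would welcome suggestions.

Accepted answer: Hold off on cloning, because you have not yet shown that anything is missing. You have tested testosterone with just one carrier.

Tyloxapol and methyl-β-cyclodextrin are not interchangeable, and the same strain can have different needs for different steroids. Your cholesterol culture therefore does not validate the testosterone flasks, and testosterone's higher solubility is no guarantee. Nor is the annotation decisive, as strains sometimes use steroids for which they have no dedicated cluster.

1. Make the medium without tyloxapol, then prepare three versions: plain, with 0.5–1.5% methyl-β-cyclodextrin, and with 0.05–0.5% tyloxapol. Test 0.5–1 mM testosterone in each. This comparison matters most.

2. Treat those amounts as starting points, and confirm that the isolate tolerates your carrier levels on a known substrate.

3. For each version, include cells without testosterone and testosterone without cells. Extract entire cultures and check the GC traces for products.

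4. Calculate net growth as protein with testosterone minus protein without it. Calculate the fraction removed as 1 − (testosterone in culture ÷ testosterone in uninoculated control).

5. If nothing happens, repeat all three versions with another organic substrate that supports growth. Removal can require both that substrate and a carrier.

6. Log each outcome with its conditions as growth on testosterone alone, complete removal without demonstrated growth on it, transformation to accumulating products, or not detected. Claim sole-carbon use only where net growth and removal coincide without the supplement.

A repeatable positive in any version shows that the isolate already acts on testosterone. If it clears the steroid without leaving products, you may have nothing to clone, and your task becomes providing suitable conditions in the filter.

Carrier dependence is documented in only a few actinobacteria, so I cannot give you odds, and no carrier replaces an absent enzyme. If every version stays negative, that is the time to investigate induction and missing genes.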